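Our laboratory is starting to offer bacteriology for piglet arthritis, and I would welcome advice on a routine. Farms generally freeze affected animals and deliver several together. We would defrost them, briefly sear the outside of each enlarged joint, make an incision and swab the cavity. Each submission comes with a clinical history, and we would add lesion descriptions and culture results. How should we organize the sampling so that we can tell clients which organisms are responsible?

Such cultures combine whatever was inside the joint with whatever the blade and swab carried from the surface. Thawing lets surface bacteria multiply, and quick searing leaves enough that over half your plates may be mixed.

Make 70% alcohol the first treatment on cleaned skin. After it evaporates, put flammables aside, sear for 2–4 seconds and incise aseptically. Perhaps a quarter to a third of plates will still be mixed, so take a comparison swab from an apparently unaffected joint before the enlarged ones. These expectations rest on slim evidence, so tally your own mixed plates from the outset.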